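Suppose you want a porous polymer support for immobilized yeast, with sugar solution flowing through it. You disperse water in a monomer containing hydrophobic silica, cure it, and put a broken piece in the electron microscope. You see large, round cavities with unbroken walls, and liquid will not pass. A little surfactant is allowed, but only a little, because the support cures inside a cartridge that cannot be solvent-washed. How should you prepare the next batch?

What matters most is when that surfactant goes in. Premixed with the silica, it can prevent a stable emulsion. Added after all the water, so little may never get through the particle shells, and your cavities stay sealed. So shake two thirds of the water into the silica dispersion, add the surfactant diluted in an equal mass of monomer, and then shake in the rest. I do mean shake, because centrifugal mixers can fail with particles. Laboratories report mixed outcomes, so try all three timings at one dose and look for windows between cavities.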